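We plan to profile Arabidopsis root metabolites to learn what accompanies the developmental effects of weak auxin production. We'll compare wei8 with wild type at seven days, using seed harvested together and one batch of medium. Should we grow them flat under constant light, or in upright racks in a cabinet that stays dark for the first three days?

Seed age is the usual worry, but your shared harvest covers it. What matters is whether you sample a state in which the defect has consequences, since an impaired process can keep up under easy conditions. Improved enzyme-secreting fungi can resemble their parent as germlings, probably because their advantage counts only once secretion is heavy.

Flat, lit seedlings are your germlings. Their roots grow almost normally, so you could miss changes linked to developmental failure.

Choose the racks. Three days of darkness followed by four of continuous light, vertical throughout, gives wei8 strong gravitropic defects and degenerating meristems, although the reason is unknown. The evidence is mostly images, so metabolite differences remain to be measured. Grow both genotypes on each plate, confirm that wei8 wanders while wild type descends, and harvest from those same conditions.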